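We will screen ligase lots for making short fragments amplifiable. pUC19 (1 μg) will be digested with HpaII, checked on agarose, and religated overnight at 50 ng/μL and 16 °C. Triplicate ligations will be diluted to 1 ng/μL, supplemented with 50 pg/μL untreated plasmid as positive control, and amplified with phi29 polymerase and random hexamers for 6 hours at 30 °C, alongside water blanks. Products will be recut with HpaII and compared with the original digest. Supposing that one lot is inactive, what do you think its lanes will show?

HpaII cuts your pUC19 into fragments of about 500 bp and smaller. Active ligase joins them into concatemers and circles, restoring the HpaII sites. Inactive ligase leaves short linear pieces, which phi29 amplifies poorly because it soon runs off their ends.

A little uncut plasmid could escape the gel check and amplify, but the next step adds far more deliberately. Your positive control goes into every ligation at 5% of the fragment mass. Those intact circles support rolling-circle and then branched amplification, and six hours is ample for them to overwhelm a twentyfold excess of poor template.

The fragments are left behind, while the control becomes abundant tandem copies of pUC19. Recutting converts these into exactly the fragments you started with, erasing any sign of their origin. Water blanks cannot reveal this.

I expect the inactive lot to give a strong, complete HpaII pattern matching the original digest, so it would falsely pass. It may even match better than active lots, where small circles can skew band intensities. Put the untreated plasmid in a separate tube, and include a no-ligase digest to reveal any amplification from surviving circles. Running the ligations on a gel before amplification will also expose the inactive lot directly.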